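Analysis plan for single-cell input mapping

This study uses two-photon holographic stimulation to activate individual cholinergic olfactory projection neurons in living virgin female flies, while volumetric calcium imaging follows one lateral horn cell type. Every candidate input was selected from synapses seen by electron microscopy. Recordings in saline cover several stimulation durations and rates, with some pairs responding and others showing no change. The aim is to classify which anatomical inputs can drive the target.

Such maps usually score unresponsive pairs as nonfunctional, which misclassifies any input that ongoing inhibition hides. We will therefore retest silent pairs after 15 minutes in picrotoxin (150 µM, and also 300 µM) plus 50 µM CGP54626, analyzing contact-site dendrites separately from axons. Because blockade produces spontaneous events, a positive call will require stimulus locking and a larger response than in identically treated opsin-free flies. These doses have narrow support and serve as starting values. Recovered pairs will be listed as suppressed pathways beside their saline results, and the remainder as undetermined.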